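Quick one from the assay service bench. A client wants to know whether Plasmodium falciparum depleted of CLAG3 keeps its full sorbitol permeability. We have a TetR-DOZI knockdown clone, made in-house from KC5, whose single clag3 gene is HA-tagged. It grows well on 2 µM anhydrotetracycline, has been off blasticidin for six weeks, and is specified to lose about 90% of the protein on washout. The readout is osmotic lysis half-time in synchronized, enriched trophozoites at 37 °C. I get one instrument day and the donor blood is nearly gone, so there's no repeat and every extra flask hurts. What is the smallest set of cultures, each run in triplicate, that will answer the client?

Our instinct would be to split the clone, wash anhydrotetracycline out of one half, and compare lysis. Suppose the curves matched and we told the client that permeability was fully preserved. We would have assumed that the clone on drug has normal permeability, and nothing we have establishes that.

There is a good physical reason it might not. Building the knockdown puts an aptamer array into the transcript and alters its untranslated sequence, and the drug need not relieve repression completely. The clone could therefore be short of CLAG3 before washout. If permeability had already fallen to a floor maintained by other CLAG proteins, both halves would lyse equally slowly. Healthy growth doesn't exclude this, since rich medium can hide reduced uptake, and the specified 90% loss is only relative to the clone's own starting level. An HA blot cannot compare it with an untagged parent either. We need KC5 itself to define full permeability.

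Could we then drop the culture on drug? Only if we knew the depleted clone would match KC5. If it came out slower, we couldn't separate the effect of washout from a defect already in the clone, and we have no second day.

Other additions don't earn their blood. Blasticidin can select for reduced channel activity, but six weeks off it makes lingering suppression less likely, and the parent comparison would expose a deficit. Anhydrotetracycline is unlikely to block the channel in washed cells, so KC5 on drug is dispensable. Timing does matter, because CLAG3 is made in schizonts and carried into the next red cell.

We run three stage-matched cultures in triplicate: parental KC5, the clone on anhydrotetracycline, and the clone washed out from rings of the preceding cycle. We confirm depletion by HA blot on leftover cells, and report full permeability only if the depleted half-time matches KC5. A lowered baseline in the clone is an unproven risk, but I'm confident it justifies the third flask.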